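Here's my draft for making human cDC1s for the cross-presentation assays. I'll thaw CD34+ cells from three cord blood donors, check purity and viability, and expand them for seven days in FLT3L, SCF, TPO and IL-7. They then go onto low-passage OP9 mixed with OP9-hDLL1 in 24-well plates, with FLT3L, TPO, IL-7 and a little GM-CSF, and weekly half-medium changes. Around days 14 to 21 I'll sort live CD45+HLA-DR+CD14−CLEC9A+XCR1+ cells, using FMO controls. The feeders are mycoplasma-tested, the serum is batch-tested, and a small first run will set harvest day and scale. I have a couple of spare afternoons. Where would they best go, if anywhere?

OP9 cells provide stromal support, but they also shed mouse cells into the harvest and can turn adipogenic when overgrown. The human CD45 gate excludes them, while low passage and tested serum limit drift. DLL1 favours cDC1s but, with IL-7, could also encourage lymphoid progenitors, which the sort removes. GM-CSF can promote monocyte-derived cells, yet the dose is low, and CD14 exclusion with two cDC1 markers deals with those too. Any cost of weekly feeding or expansion to yield will show in the first run. None of this warrants extra cytokine or feeder titrations.

The sorting antibodies deserve a closer look because they stay on cells that must then function. Anti-HLA-DR could interfere with class II presentation, but cross-presentation is read through class I. Anti-XCR1 might affect chemotaxis, which matters little when dendritic cells and T cells share a well. CLEC9A, however, recognises actin exposed by dead cells and helps route their antigens for cross-presentation. An antibody could block or internalise it, depending on the clone, and FMO controls would not show this. The risk is small for soluble protein or long peptides, which do not depend on that receptor, but relevant for dead-cell or CLEC9A-targeted antigen. It can be avoided without an experiment, since CD141 with XCR1 identifies essentially the same population.

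The donors also bring their own class I alleles. If the readout uses a T-cell clone or transgenic receptor, excellent cDC1s lacking its restricting allele will give no specific response. The draft does not say whether the units were selected for this, and discovering a mismatch afterwards would cost about a month.

The culture should go ahead as drafted. If HLA types are not already on file, spend part of one afternoon typing the three donors, and replace any that do not match the responder cells. If the antigen depends on CLEC9A, sort on CD141 and XCR1 and keep CLEC9A for a purity aliquot. The remaining time can stay free.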